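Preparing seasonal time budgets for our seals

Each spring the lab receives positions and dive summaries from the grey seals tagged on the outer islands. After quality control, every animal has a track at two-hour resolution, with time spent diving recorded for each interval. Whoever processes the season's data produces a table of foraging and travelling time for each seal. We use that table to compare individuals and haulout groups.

A seal's track mixes direct travel, tight searching inside patches and, often, looser searching around them. A pooled hidden Markov model with two states must divide the loose searching, and part goes to transit. The undercount ranges from negligible to substantial between animals, so it can create apparent differences in budgets and cannot be removed with one factor.

1. Assign separate known states to intervals with diving for less than half the maximum possible time (about 44% of the interval) and to location gaps over six hours. This stops inactivity and interpolation from shaping the movement states.
2. Fit models with two and three movement states to all seals together, using gamma step lengths and wrapped Cauchy turning angles with mean zero. Pooling keeps states comparable between animals.
3. Run about 25 plausible random starts per model and retain the highest likelihood, because fits can settle on local optima.
4. Name the three states focused search, broad search and transit, since steps lengthen and straighten in that order.
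5. Plot the distributions and map both decodings. This is the deciding check, as BIC tends to reward extra states. Heavily overlapping steps and winding transit suggest two are too few. Keep three if transit becomes fast and directed, but keep two if the addition has no coherent pattern.
6. Read the transition matrix. If search is nested, seals will mostly enter and leave focused search through broad search.
7. Tabulate focused, broad and total search per seal beside the two-state estimate. Differences that vanish may reflect search scale.
8. For habitat work, fit logistic mixed models with seal random intercepts for search versus transit and focused versus broad search. The second is conditional, so P(focused) = P(search) × P(focused | search).
9. Write "putative foraging" unless accelerometers or video confirm feeding. Broad search may include slow travel, and resting near haulouts can resemble search.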